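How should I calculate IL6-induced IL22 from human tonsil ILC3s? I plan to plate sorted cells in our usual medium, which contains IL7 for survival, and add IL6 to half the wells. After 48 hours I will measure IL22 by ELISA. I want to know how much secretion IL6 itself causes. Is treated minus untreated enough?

That difference could include help from IL7. In mouse EL4 T cells, IL7 induces no IL22 alone yet boosts IL6-induced secretion, so its contribution survives subtraction. Whether human ILC3s behave likewise is an open question.

Give washed cells vehicle, IL7, IL6 or both, and calculate IL22 per viable cell. Compare IL6 minus vehicle with both minus IL7. If the cells stay healthy and these effects match, your subtraction works per cell at that dose. If IL7 enlarges the effect, report both. If your cells survive poorly without IL7, keep it and call the response conditional on IL7.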